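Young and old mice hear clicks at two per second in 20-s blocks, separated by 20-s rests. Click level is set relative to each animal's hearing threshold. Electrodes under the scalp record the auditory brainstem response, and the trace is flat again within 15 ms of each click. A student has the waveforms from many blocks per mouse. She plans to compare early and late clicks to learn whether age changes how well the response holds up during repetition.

**1. Each response ends within 15 ms, and the next click comes 500 ms after the last. Why does that matter?**

It means that the waveforms never overlap. Each click's response is measured on its own, with no leftover signal from earlier clicks added to it.

**2. When would an early-to-late decline be misleading, and does that apply here?**

It can mislead in block fMRI, where each stimulus leaves an undershoot lasting seconds. These accumulate and lower the plateau, so groups with different undershoots can appear to adapt differently. Here, no negative tail survives until the next click, so there is no need to adjust for a post-block dip.

**3. How should she proceed?**

She should follow her plan. For each mouse, she averages waveforms from the first two clicks across blocks, does likewise for the last two, and measures wave I from peak to trough. She then calculates (early − late) / early and compares ages, reporting a confidence interval. A larger value indicates stronger adaptation, while a value near zero means the response holds up.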